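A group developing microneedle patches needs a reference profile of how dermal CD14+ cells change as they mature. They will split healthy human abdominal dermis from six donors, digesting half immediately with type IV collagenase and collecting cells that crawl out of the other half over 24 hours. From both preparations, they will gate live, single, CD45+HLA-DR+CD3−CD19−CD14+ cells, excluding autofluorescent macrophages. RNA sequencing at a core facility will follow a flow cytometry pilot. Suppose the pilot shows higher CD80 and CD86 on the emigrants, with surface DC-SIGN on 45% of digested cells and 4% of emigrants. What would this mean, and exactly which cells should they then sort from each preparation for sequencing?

Start by asking how a cell gets into each tube. Digestion releases cells whether or not they can move. The crawl-out method collects only those that leave within 24 hours, and everything else is discarded with the tissue. The preparations can therefore differ in which cells they contain as well as in how mature those cells are.

Higher CD80 and CD86 fit maturation during culture. It is tempting to read the fall in DC-SIGN the same way, because maturing cells can reduce it. However, the CD14 gate holds a mixture. Removing autofluorescent macrophages still leaves less autofluorescent, macrophage-like cells, which often carry DC-SIGN and generally lack CD1c. Alongside them are CD1c-positive cells that are more like dendritic cells and migrate more readily, although labs report mixed results on this difference in migration. If the first group mostly stays behind, 45% can become 4% without any cell changing its DC-SIGN. Sequencing the whole gate would then mislabel differences between cell types as maturation.

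Could the enzyme explain it? Clipping of surface proteins would lower staining in digested cells, the opposite of the DC-SIGN result, although it might exaggerate the CD80 and CD86 difference. Donor variation is handled by splitting each sample.

Now consider how to match the cells. Choosing DC-SIGN-negative cells on both sides relies on the very marker whose stability is in doubt, and choosing CD86-high cells selects for the answer. CD1c is a better, though imperfect, guide to identity. The leftover dermis also holds useful evidence, because cells that never migrated should still be there.

The DC-SIGN drop probably reflects macrophage-like cells staying behind, though this is unproven. From both preparations, sort the CD1c-positive cells within the existing CD14+ gate, without gating on DC-SIGN, and describe the profile as belonging to that subset. As one precaution, digest the leftover dermis during the pilot and check for retained DC-SIGN-positive, CD1c-negative cells.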